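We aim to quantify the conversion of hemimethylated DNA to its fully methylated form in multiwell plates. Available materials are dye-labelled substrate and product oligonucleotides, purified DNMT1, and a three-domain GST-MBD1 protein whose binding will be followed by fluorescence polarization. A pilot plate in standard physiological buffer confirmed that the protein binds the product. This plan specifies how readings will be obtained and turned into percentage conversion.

Detection will provisionally use 400 mM NaCl and 1.5 µM binding protein. The pilot establishes binding only. At 150 mM NaCl, the tandem construct is expected to bind substrate about as well as product, probably through electrostatic contacts multiplied by its extra domains. Conversion would then be invisible. Because findings elsewhere are inconsistent and the starting values derive from a single DNA sequence, we will verify them before analysing samples.

First, we will measure binding to each oligonucleotide at 150, 250, 300, 400 and 500 mM NaCl. Wells will contain 15 nM probe in 20 mM HEPES, pH 7.4, with EDTA and DTT at 0.5 mM each. Protein will extend to several micromolar, since a nanomolar series could miss the weaker binding at high salt. We will not substitute competitor DNA, whose value here is unknown.

Second, fitted dissociation constants will give the selectivity r = Ksubstrate/Kproduct. We will adopt a salt level that combines high r with near-saturation of product, and a protein concentration close to √(Ksubstrate × Kproduct). Assuming simple binding with protein in excess, the predicted window is (√r − 1)/(√r + 1) of the full span. Any new construct will trigger fresh optimization.

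Third, standards spanning 0–100% product will be read after 10–15 minutes. Once linearity is confirmed, percentage conversion will be calculated as 100 × (Psample − Psubstrate)/(Pproduct − Psubstrate), where P is polarization.

Fourth, enzyme reactions will contain 30 nM substrate and no NaCl, which inhibits DNMT1. Each will receive one volume of detection mix at double the chosen concentrations, provisionally 800 mM NaCl and 3 µM protein. This addition halts methylation, permits discrimination and frees enzyme-bound probe that would inflate the reading.

Finally, any inhibitory treatment will also be applied to equal parts substrate and product without enzyme. A shift in that control will be recorded as detection interference.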